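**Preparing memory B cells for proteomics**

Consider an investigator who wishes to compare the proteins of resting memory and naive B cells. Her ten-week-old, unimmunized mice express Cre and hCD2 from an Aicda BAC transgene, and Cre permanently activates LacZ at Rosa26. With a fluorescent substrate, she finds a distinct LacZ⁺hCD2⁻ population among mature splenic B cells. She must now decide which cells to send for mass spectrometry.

A permanent label records Cre activity at any point in a cell's ancestry. Developing B cells can express enough Aicda to recombine a sensitive reporter while appearing hCD2-negative. They then mature into labeled naive cells, which pass a CD93 exclusion gate and may supply most of the protein in such a sample.

The investigator therefore begins by measuring, in each animal, the labeled fractions of transitional T2 cells (b) and mature non-germinal-center cells (f). The quotient b/f approximates the developmental share, provided labeling is stable and survival is equal. Published experience is inconsistent, so it must be determined for each driver, reporter and age.

She then requires a second sign of memory within the labeled gate. Switched memory is collected as IgM⁻IgD⁻ cells, ideally stained for IgG or IgA. Unswitched memory is collected separately, after marginal zone exclusion, as IgM⁺ cells bearing CD73, CD80 or PD-L2. Marker-negative memory is lost, and this should be reported. Low yields are remedied by pooling animals, and enrichment is verified from the proportion of mutated JH4 intron sequences.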